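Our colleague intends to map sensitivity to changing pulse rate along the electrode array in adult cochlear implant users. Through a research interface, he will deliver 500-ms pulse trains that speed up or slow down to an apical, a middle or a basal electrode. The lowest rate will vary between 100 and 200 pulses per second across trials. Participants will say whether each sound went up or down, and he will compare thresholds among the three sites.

Pilot the labelling task for bias before making the map. With short harmonic sweeps, implant users judge shallow changes partly by overall height despite a randomized base, and often report steep falls as rising. Direct stimulation may or may not do the same, but if it does, an apparently poor electrode could reflect answering habits.

He should give accelerating and slowing trains identical rate ranges and collect roughly 140 trials from each participant. One graph should show "up" responses against base pulse rate, combining several hundred shallow trials across participants. Another should show accuracy against sweep steepness for each direction. With no dependence on base rate and no downturn for steep falls, his task can stand.

Either sign calls for odd-one-out. He would deliver a reference and two trains over the same range, one reversed, ask which differs, and redraw the graphs to verify that the sign has gone. His map does not require anyone to name a direction, so I would approve the pilot now, with that switch written into the protocol.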